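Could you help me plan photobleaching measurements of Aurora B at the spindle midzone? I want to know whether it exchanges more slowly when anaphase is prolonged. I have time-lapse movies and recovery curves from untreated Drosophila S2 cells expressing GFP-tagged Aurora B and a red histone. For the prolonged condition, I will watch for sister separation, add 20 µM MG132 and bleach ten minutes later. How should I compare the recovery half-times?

Move the MG132 addition into metaphase, or your curves will come from cells exiting normally. Addition at separation suits human U2OS and RPE1 cells, but S2 cells respond too slowly. Mark many metaphases, dose them together at 20 µM and image every five minutes. Use those entering anaphase about 30–60 minutes after dosing. That window rests on few cells, so first confirm that their chromatids stay separated and condensed. Bleach before any return to a metaphase-like arrangement, and compare half-times with untreated anaphases at matching times after onset.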